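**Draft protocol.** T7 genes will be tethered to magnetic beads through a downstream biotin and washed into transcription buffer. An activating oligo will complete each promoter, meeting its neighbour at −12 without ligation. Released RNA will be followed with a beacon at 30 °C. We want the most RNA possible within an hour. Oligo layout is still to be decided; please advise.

**Comments.** The layout determines which strand of a recognition site stays broken. Two versions with identical base pairs can look different to an enzyme, and here a poor choice would lower output in a way easily blamed on the beads.

In solution at 30 °C, a template nick at −12 leaves a T7 promoter nearly as fast as an intact one. A non-template nick roughly doubles response times, perhaps through weaker binding. Suspect the same ranking on beads, but verify it.

1. Make the non-template strand continuous through docking arm, promoter and transcribed region.
2. End the template strand at −12, and supply the remainder with at least equimolar activator.
3. Prepare oppositely nicked, intact and activator-free controls at equal bead loading.
4. Compare early slopes using one transcript and enzyme batch, and keep the template nick if it leads.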